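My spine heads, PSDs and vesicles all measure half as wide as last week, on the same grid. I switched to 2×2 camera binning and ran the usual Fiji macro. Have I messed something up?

Almost certainly it's just the calibration, and your images are fine. Binning 2×2 makes each pixel cover twice the width of specimen, so everything spans half as many pixels. If the macro still applies the unbinned pixel size, every width comes out halved.

Double the nm per pixel value for the binned images, so that 0.5 becomes 1.0, for example. Look in the macro for a Set Scale or setVoxelSize line, or a hard-coded conversion factor. If the scale is expressed as pixels per nm, halve it instead. If the macro sets no scale, untick Global in Set Scale, reopen an image and check its pixel width under Image Properties.

To confirm, measure the same feature in both sessions' images, or image a grating at the same magnification with binning on. Synaptic vesicles should return to roughly 40 nm.

You can rescue existing measurements by multiplying lengths by two and areas by four. If the macro detects objects automatically, rerun it instead, halving any filter radii set in pixels and quartering any pixel area cutoffs. You'd only need to reimage if something fine, such as the cleft, now spans too few pixels.

To prevent a repeat, have the macro ask for magnification and binning, and write the pixel size beside every result.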